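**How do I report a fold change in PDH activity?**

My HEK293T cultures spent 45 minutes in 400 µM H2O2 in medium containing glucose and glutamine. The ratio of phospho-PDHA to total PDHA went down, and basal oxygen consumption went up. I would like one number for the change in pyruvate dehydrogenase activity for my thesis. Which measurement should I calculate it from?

**Best answer:** That pattern can arise when peroxide lowers PDHA phosphorylation while cells burn more glutamine. Unseen by either measurement, three cysteines on DLAT become reversibly oxidized and overrule the dephosphorylation. Your PDH is most likely less active, so neither gives your number.

Get it from an enzyme assay on mitochondria extracted with phosphatase inhibitors: fold change equals treated activity per milligram of protein divided by untreated activity per milligram. Inspect your kit for reductants such as DTT, which could hide the loss. Other groups' findings are inconsistent, so let your assay settle the direction.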